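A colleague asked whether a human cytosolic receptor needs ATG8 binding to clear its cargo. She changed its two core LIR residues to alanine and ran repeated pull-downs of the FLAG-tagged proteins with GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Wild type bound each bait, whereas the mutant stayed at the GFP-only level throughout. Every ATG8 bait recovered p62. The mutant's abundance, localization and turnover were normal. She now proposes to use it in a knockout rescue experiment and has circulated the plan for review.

The plan is sound. A double-alanine mutant becomes a problem when it is declared inactive on the strength of one bait, usually LC3B, while other paralogs still bind it and support its function. A short deletion of the core and its C-terminal flank is made to cover that possibility. Her pull-downs already include all six paralogs, and binding is lost to each. A deletion would add a risk of unrelated damage with no remaining interaction to remove.

She can continue in the ordinary way.

1. She should quantify the existing blots by dividing eluted receptor by its input and by captured bait, then expressing each value relative to wild type. Showing all six baits with their p62 controls will let readers see that the losses are real.

2. She should introduce wild type, the mutant and empty vector into the knockout cells, aiming for matched expression near the endogenous level. Heavy overexpression can hide a defect.

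3. She should measure cargo clearance in all three under the same conditions, across independent experiments. Parental cells will show whether the wild-type construct restores normal behavior.

4. She can express the mutant's rescue as (mutant − empty vector)/(wild type − empty vector). A value near zero supports a requirement for ATG8 binding. A value near one suggests that the interaction is dispensable under these conditions, a reading she can reasonably make because no paralog retains detectable binding.

5. She should finish with the usual independent checks. Weaker binding of wild type to LC3B F52A/L53A would support conventional docking. If rescue fails, she should confirm that the mutant still recognizes its cargo and ask whether depleting ATG8 paralogs affects wild type more than the mutant.

No redesign of the receptor is needed, and the rescue experiment can start with the constructs she has.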